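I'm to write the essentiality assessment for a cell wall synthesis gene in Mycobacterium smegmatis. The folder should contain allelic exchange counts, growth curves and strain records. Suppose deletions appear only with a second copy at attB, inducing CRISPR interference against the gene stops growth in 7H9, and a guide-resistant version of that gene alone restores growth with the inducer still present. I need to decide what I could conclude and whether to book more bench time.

I'd be uneasy if the exchange counts were all I had. Recovering a deletion only in a merodiploid leaves open whether the cell could manage without the second copy, as a pdtaS deletion does in this species. With that evidence alone, I'd try exchanging the attB copy for an empty vector and run a gene-carrying vector beside it.

But the growth curves would already show me what happens when the product is taken away from living cells: they stop growing. The rescue tells me which gene is responsible. Interference can also silence downstream genes or hit another target, yet putting back this one gene, with the knockdown still running, would restore growth. That ties the arrest to the gene I'm assessing, and none of it depends on why a direct deletion might be hard to isolate.

So I won't need a swap or any more bench time. I'll call the gene essential for growth in 7H9, lead with the depletion and rescue, and include the colony counts as supporting data.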